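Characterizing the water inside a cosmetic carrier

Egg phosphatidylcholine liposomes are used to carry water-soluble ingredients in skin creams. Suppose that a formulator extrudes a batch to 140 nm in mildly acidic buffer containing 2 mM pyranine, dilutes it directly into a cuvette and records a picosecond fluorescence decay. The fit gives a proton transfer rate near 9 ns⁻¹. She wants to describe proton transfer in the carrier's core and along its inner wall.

This decay mainly describes the liquid between the liposomes. Most of the dye remains outside after extrusion, and its signal conceals the trapped population.

Remove it by gel filtration and measure promptly, alongside free dye and the unfiltered batch in the same buffer at the same pH. Use 400 nm excitation and collect at 440–470 nm. Fit the early decay, convolved with the instrument response, from an initial guess of 5 ns⁻¹ with bounds of 2 and 12 ns⁻¹.

Expect the filtered sample alone to be slower, perhaps by half. If it still looks like bulk water, suspect escaped or residual dye first. Calculating how little of the core lies near the wall is misleading, because that assumes evenly spread dye. Inner-leaflet lipid greatly outnumbers the dye and probably holds some of it. Evidence for this is thin, so check with anisotropy and by varying salt and loading.

Report an effective rate for trapped dye in this formulation. For the wall itself, use a derivative anchored to a lipid, as soluble pyranine does not reliably report surface transfer.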